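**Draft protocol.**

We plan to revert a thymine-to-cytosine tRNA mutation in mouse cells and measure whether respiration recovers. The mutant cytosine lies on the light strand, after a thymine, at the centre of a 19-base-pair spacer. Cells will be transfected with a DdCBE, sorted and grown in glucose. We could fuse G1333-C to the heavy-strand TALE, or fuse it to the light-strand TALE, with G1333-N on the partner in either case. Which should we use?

**Comments.** One would normally worry about sequence context, but the preceding thymine is just what this deaminase prefers.

The two options contain the same parts and differ only in which side holds which. When an enzyme is reconstituted on double-stranded DNA, that can influence which strand it works on, probably through the direction in which its active site points. Binding the right place therefore doesn't guarantee reaching the right base.

With the G1333 split, experience shows that central cytosines are edited better on the strand opposite the one recognized by the TALE bearing the C-terminal half. Your second option would thus be expected to revert fewer genomes. Respiration might stay low, and you could wrongly decide that the mutation wasn't responsible. Take the first option, bearing in mind that the rule has had little testing on light-strand targets.

1. Put G1333-C on the heavy-strand TALE and G1333-N on the light-strand TALE.
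2. Confirm the advantage over the reverse arrangement by sequencing sorted cells after a week.
3. Sequence the whole mitochondrial genome, and divide the mean non-target cytosine-to-thymine frequency by that of untreated cells.
4. If the ratio is high, lower expression with a hammerhead ribozyme before the polyadenylation signal, T2A linkage or both. Together they can bring it to about one.
5. Measure reversion again before assaying respiration, since it may fall too.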